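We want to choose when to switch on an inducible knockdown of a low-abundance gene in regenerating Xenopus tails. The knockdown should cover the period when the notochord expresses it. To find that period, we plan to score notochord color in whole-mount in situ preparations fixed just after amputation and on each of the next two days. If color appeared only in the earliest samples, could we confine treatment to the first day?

Start from what produces the color. Roughly,

signal ≈ transcript abundance × reagent access × detection efficiency + background.

Comparing days measures abundance only if the other terms hold steady. Yet qualitative evidence from two scarce transcripts shows that a protocol adequate for fresh cuts can leave healed notochords faint, possibly because epithelium reseals them. Fading alone therefore cannot set your window.

To isolate access, hold abundance constant. Fix one batch of one-day tails, and only then cut the healed tip from half. Fixed tissue cannot mount a new wound response, so the halves start with equivalent RNA. To expose background, give each half sense as well as antisense probe. Add tails fixed at amputation to verify detection.

The decisions follow from the terms. Color shared with sense probe is background and cannot define a window. If both halves are faint, develop longer, tuning on healed tails, before accepting that expression may be low. If both stain specifically, extend the knockdown past day one. If only recut tails do, extend it too, and open the later samples after fixation to find its endpoint.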